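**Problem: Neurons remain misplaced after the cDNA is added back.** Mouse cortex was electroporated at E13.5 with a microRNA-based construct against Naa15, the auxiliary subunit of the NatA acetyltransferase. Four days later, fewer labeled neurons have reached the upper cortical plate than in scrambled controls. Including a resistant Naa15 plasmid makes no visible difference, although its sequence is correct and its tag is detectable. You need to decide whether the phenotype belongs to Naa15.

**Action:** Repeat the rescue with resistant Naa15 plus its partner Naa10, using promoters active in the same cells. Added NAA15 may need more NAA10 than the neuron can spare, even though Naa10 was never silenced. A detectable tag does not prove assembly, so this failure does not establish an off-target effect.

In knockdown brains, compare empty vector, each subunit separately, and both together against the scrambled control. Recovery with only the pair supports specificity. Some subunits rescue unaided, and evidence across complexes is limited, so let this comparison decide.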